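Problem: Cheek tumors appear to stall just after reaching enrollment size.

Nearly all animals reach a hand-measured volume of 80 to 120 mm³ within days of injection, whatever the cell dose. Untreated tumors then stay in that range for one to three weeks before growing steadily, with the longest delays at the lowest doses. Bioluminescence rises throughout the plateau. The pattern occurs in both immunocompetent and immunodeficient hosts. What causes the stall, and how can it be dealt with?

The stall is almost certainly a measurement artifact. Calipers initially capture normal cheek, injection swelling and any matrix, which together read about 100 mm³ regardless of cell dose. The tumor grows inside that bulk, as the rising bioluminescence shows, and only registers once it outgrows it. Lower doses take longer to get there. A true establishment lag may contribute, but immune control is unlikely given the same pattern in both hosts.

To confirm this, inject three mice with the cell-free mixture and measure them blind alongside tumor-bearing animals, including the opposite cheeks. Then examine two or three plateau tumors by imaging or histology. Expect small nests in otherwise normal or swollen tissue.

The main fix is to stop enrolling on small caliper readings, even repeated ones. Use ultrasound or CT with automated subtraction of the healthy side, and randomize each mouse once its tumor is clearly above the imaging floor. Choose the starting size afresh, since a true 100 mm³ may come considerably later. Without volume imaging, randomize on a fixed day, using calibrated bioluminescence to confirm take, and compare later absolute volumes or time to a large threshold. Keeping injections to 20 to 30 µL and reducing or omitting matrix lowers the background, although normal cheek remains and take should be rechecked. More cells will shorten the plateau, but may also shorten the treatment window.

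Earlier studies that began dosing during the plateau probably tested activity against very small or microscopic disease, and should be interpreted that way. Their inflated baselines also understate growth, so calculate fold-change only between imaged volumes.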